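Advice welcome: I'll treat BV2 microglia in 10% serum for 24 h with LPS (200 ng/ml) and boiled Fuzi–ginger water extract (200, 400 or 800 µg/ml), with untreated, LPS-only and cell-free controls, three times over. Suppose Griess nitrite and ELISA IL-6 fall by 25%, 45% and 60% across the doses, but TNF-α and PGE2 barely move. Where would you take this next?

Before chasing a mechanism, I'd ask whether fewer living cells could give this pattern, since 800 µg/ml is a substantial dose. Explaining a 60% fall would require losing roughly 60% of the productive cell-hours, which should pull down all four mediators. TNF-α alone is weak reassurance, because much of it is released in the first six hours or so and could precede late toxicity. PGE2 is more informative: it needs COX-2 induction and accumulates over much the same later period as IL-6 and nitrite. Its preservation makes that much cell loss unlikely. Boiling also hydrolyses much of Fuzi's most toxic diester alkaloid content.

The flat readouts only count if they are within assay range. Stimulated TNF-α can reach several ng/ml, while many kits top out around 1 ng/ml, so use dilutions that land on the curve for both it and PGE2. That is easy to check, and nothing you describe suggests saturation.

The extract could also interfere with Griess chemistry, where you are measuring roughly tens of micromolar nitrite. Your cell-free wells cover its colour, and a nitrite spike would cover signal loss. Such interference wouldn't explain a parallel fall in an IL-6 ELISA.

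I'd read this as selective, dose-dependent suppression of NO and IL-6 output, and next look for what those two share. Measure Nos2, Il6, Tnf and Ptgs2 transcripts at about 2, 6 and 12 hours, with iNOS and COX-2 protein and a routine viable-cell count at 24 hours. Blanket TLR4 or NF-κB blockade fits poorly with spared TNF-α, so prioritize the secondary response: IFN-β, STAT1 and STAT3 phosphorylation, and IκBζ. Adding the extract two to four hours after LPS would test whether it acts after initial sensing. Then compare Fuzi and ginger separately with the combination, and confirm the result in primary microglia.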